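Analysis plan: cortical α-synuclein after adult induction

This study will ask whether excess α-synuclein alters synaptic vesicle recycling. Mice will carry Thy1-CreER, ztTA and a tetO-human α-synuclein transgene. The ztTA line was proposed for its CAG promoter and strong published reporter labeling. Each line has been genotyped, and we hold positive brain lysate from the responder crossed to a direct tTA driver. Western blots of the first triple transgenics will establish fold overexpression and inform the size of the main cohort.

These three alleles have never been tested together, and ztTA can yield no detectable product when paired with neuronal CreER and tetO-APP. Promoter strength cannot compensate for a failed step between recombination and responder activation. We will therefore treat zero expression as a plausible outcome and make no projection from reporter data.

We will add ROSA-LNL-tTA as the leading candidate, since it gives roughly two to three times endogenous protein in such APP crosses. That preference rests on one laboratory and one responder, so both converters will be piloted with α-synuclein.

Groups of about four will comprise nontransgenic, responder-only, converter-plus-responder, untreated triple and tamoxifen-treated triple mice. We will induce at eight weeks and collect cortex at ten.

The first endpoint is the presence of human α-synuclein, judged beside the positive lysate. The second is total α-synuclein/GAPDH divided by the nontransgenic mean, where 1 indicates no increase. Untreated triples will define leak. Absent expression will prompt assays of stop excision and tTA transcripts. Only a combination with confirmed protein will be expanded.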